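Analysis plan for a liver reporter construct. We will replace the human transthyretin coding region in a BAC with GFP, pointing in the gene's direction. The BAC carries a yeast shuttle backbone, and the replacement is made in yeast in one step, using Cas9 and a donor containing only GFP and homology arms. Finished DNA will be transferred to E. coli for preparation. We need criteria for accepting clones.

We will build the single design as drawn. Orientation becomes a concern when a temporary rpsL-kanamycin cassette must be maintained in a BAC in E. coli. At transthyretin, that intermediate should carry the cassette against the gene to be recoverable. Our donor installs GFP directly, so no cassette-bearing intermediate exists and there is nothing to reverse. We will accept clones that give both junction PCR products, show the predicted pulsed-field digest after growth in E. coli, and have the correct sequence across the insert and junctions, with GFP following the gene's direction.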